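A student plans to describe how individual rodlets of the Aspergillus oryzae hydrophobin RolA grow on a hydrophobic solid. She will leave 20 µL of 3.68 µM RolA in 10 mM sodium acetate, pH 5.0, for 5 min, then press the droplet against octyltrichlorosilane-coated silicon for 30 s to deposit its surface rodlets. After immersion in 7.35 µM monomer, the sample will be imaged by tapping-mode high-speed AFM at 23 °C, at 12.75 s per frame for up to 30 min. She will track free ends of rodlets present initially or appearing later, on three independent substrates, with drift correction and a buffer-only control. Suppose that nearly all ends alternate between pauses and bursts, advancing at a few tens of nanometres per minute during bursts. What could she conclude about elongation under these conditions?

Let's follow a RolA molecule. During the five-minute wait it reaches the droplet surface and joins a rodlet. It is then pressed onto the silane and submerged in fresh monomer. Might its rodlet remember being made against air, or have damaged ends? Possibly, but every subsequent addition happens at the solid-water interface. At roughly 30 nm per minute and 0.5 nm per cross-beta strand, the end gains about a layer per second, so the original tip is soon buried. An inherited structure could still propagate, but she also follows rodlets that appear later on the silicon. Since nearly all ends pause and burst, transfer is an unlikely cause, and she can compare speeds between the two groups.

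Does our growing end run short of monomer? Even 100 µL at 7.35 µM holds roughly 4 × 10¹⁴ molecules, whereas coating a few square millimetres takes around 10¹². Bulk depletion is negligible. The end may eventually meet another rodlet, but that is visible, and it then no longer counts as free.

Our end also feels the AFM tip briefly every 12.75 seconds. Gentle tapping could shift rates somewhat, but the same regular visits occur during both growth and pauses, making them an unlikely source of the switching. The buffer control checks for wear and displacement. A burst adds about 4 to 8 nm per frame, so we can distinguish runs and pauses lasting several frames, though shorter pauses will be averaged in.

She can conclude that RolA rodlets elongate intermittently on this hydrophobic surface under these conditions, with ends switching between paused and growing states and advancing at a few tens of nanometres per minute when active. She should report burst speeds and the durations of both states separately from the slower overall growth rate. Reversible changes in end structure would fit, although the images alone won't identify the molecular cause of a pause.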